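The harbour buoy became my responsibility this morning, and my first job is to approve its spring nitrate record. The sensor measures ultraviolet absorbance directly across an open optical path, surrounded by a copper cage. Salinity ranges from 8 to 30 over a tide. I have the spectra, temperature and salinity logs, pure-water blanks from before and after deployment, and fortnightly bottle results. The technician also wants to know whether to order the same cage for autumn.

Does the cage matter here? Copper beside an intake can make nitrate read far too low when the instrument develops colour with Griess reagent. The likely explanation is that Cu(I) destroys the diazonium intermediate before it can become dye. This sensor, however, measures light absorbed by nitrate itself. It has no reductant, diazonium or dye, so that interference has nothing to act on. I can process the record in the ordinary way.

I'll start with the two blanks to assess baseline drift. Next I'll apply the manufacturer's temperature and salinity correction, which matters over this tidal range because bromide absorbs in the same part of the spectrum. I'll flag spectra with poor fits or very little transmitted light, since sediment, dissolved organic matter and dirty windows can all affect the result. Finally, I'll match each bottle to the reading taken at the same time.

If they agree within their combined uncertainty, I'll approve the record. The technician can reorder the copper cage.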